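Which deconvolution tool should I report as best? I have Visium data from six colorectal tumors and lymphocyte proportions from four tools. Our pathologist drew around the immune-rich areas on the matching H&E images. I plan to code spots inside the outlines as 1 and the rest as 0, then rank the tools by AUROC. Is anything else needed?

**Best answer:** Check your zeros first. Pathologists can omit whole dense infiltrates, which penalizes any tool that finds them. On every slide, including those without outlines, pool all four tools' unmarked spots with predictions above the slide's upper quartile plus 1.5 interquartile ranges. Add equally many random other spots and some outlined ones. Have a second pathologist grade shuffled, spot-sized crops from 1 to 3, blinded to group and predictions. Candidates that exceed random spots in a one-sided rank-sum test and resemble outlined spots indicate omissions. Trust the ranking only if it survives both correcting reviewed spots and excluding disputed ones.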